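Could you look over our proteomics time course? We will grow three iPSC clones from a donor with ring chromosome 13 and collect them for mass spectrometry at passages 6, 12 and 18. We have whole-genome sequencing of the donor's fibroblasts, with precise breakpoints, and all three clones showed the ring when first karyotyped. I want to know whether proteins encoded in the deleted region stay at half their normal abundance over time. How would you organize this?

A bulk lysate reflects the chromosomes the cells carry on the day of harvest, and in iPSCs a ring can shed or duplicate large segments while still looking like a ring. Neither your fibroblast sequence nor your karyotypes can establish dosage in these nine samples.

Reserve cells for DNA from every clone at every collection. Use a SNP array, or sequence deeply enough to call heterozygous sites, and compare with the donor. For each segment, take the normalized log2 ratio L against a diploid reference and calculate mean copy number as C = 2 × 2^L. Check scale and noise against regions of known dosage. Then model each protein against its own sample's C, keeping fractional values.

Watch especially for two copies with homozygosity throughout chromosome 13. That indicates that cells have dropped the ring and doubled the normal homologue, which could make protein levels recover without any regulatory adaptation. Check the other chromosomes for gains too.

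Too little is known to predict which clones will change. If the paired DNA confirms the original breakpoints, use them for that sample.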